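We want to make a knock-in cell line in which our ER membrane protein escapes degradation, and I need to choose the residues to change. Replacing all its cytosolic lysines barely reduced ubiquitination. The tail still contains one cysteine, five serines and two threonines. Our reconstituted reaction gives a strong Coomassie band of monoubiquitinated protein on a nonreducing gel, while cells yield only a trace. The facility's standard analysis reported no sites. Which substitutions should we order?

The usual analysis reduces the sample with DTT and searches only lysine, which destroys cysteine thioesters and overlooks serine and threonine esters. Map the site again before ordering. With an abundant conjugate, enough of either linkage can survive boiling, SDS-PAGE and trypsin for ordinary LC-MS/MS.

1. Make thioester and oxyester standards by charging an E2 and its active-site cysteine-to-serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C, pH 7.5. Include reactions without ATP, also for your substrate.
2. Omit thiol reductants throughout, using TCEP if necessary. Avoid iodoacetamide, whose double adduct matches diglycine in mass.
3. Denature the scarce cellular material in SDS at room temperature, because heat can remove ester-linked ubiquitin. Compare boiled and unboiled standards on a gel.
4. Excise the conjugate bands, digest overnight with trypsin in 50 mM ammonium bicarbonate, and extract with 50% acetonitrile and 5% formic acid.
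5. Search for a variable 114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four.
6. Require an accurate precursor, fragments that distinguish your neighbouring serines, and absence from the control without ATP.

If the standards fail, fix the preparation. If they work but your protein shows nothing, overnight digestion near pH 8 may still have erased a weak signal. Try Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C. Its benefit for diglycine is untested, so compare both digests on the standards. Also consider poorly detected peptides, other modifications, another linkage or ubiquitin spread thinly over several residues.

Mutate the sites you localise, and check ubiquitination and turnover by transfection before making the knock-in. Evidence for survival is narrow and losses may be large, so do not rank sites by intensity or treat undetected residues as unused.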